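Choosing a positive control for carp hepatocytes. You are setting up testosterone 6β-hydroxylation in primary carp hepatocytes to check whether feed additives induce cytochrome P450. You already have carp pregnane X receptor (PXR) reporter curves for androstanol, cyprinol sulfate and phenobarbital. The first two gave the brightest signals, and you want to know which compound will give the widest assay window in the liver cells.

Use the reporter curves to set concentrations, and choose the control from measured enzyme maxima. Strong reporter agonists can induce poorly, possibly because hepatocytes clear steroids and bile salts, although that explanation is untested. Expose the cells to all three across their active ranges, starting with 48 hours. Take phenobarbital to about 3 mM, checking viability. Although fish lack the constitutive androstane receptor, phenobarbital can give roughly twice androstanol's activity in zebrafish cells. Carp may differ, so compare the plateaus yourself. If a bright agonist disappoints, measure how much remains in the medium.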